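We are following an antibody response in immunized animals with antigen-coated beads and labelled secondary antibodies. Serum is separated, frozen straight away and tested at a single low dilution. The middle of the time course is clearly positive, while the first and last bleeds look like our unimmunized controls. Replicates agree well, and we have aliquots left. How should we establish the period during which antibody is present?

Each reading reflects both how much antibody binds the bead and how easily the secondary can reach it. Freezing preserves complement, which probably deposits on that antibody and obstructs detection. Readings can end up at a half to a tenth of their proper value, so the peak survives while both ends disappear. Replicates share the bias, and extra dilution tends to rescue only abundant IgG, leaving weak IgM unseen.

Warm aliquots of first, middle, last and control sera to 56°C for 30 minutes before diluting them. Assay these beside untreated aliquots in doubling dilutions from 1:20 to 1:160, for each isotype. Suspect masking if heating multiplies the signal more in immunized animals than in controls.

Give each condition its own threshold, three standard deviations above the mean of about 25 identically handled negatives. Findings vary among laboratories and species, so verify that heating makes your weak samples stand out more clearly, and skip it otherwise. Then run the whole series under the best condition, often heated at 1:20, and report the period of detection.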